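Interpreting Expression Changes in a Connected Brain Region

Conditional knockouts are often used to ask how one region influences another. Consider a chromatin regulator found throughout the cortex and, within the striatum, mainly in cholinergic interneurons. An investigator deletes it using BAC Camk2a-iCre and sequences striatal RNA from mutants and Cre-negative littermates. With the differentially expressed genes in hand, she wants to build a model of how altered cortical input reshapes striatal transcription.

The customary analysis treats striatal changes as secondary to cortical deletion, overlooking that this driver also recombines in about four fifths of striatal cholinergic interneurons. For an efficiently deleted gene largely confined to them, expect 80–90% fewer positive striatal nuclei, even if every cell survives. That estimate has narrow support, so count regulator-positive nuclei and choline acetyltransferase (ChAT)-positive cells separately in both genotypes. If the regulator disappears while ChAT density holds, the expression changes could originate locally. Attribute them to cortical input only if cortex-restricted deletion reproduces them.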